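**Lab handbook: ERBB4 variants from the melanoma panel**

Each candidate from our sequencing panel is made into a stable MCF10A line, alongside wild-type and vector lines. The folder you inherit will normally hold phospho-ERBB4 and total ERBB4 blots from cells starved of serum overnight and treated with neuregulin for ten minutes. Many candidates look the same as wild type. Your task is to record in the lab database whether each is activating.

Matching lanes arise both when a variant behaves normally and when brief stimulation fails to reveal its extra activity. Enter these candidates as "undetermined", then measure phosphorylation under the deprivation used to test growth.

1. Thaw early passages and recheck ERBB4, because wild-type expression can fade over months despite selection.
2. Plate candidates, wild type, vector and S303F sparsely in complete medium, since they need room for eight days.
3. Next day, wash and switch to EGF-free medium with 10% serum and the other supplements, with and without 50 ng/mL neuregulin-1β. Feed all wells together to keep them comparable.
4. **Wait eight days before lysing.** This matters most, because sustained deprivation can reveal differences the overnight protocol misses. The best duration is not established.
5. Blot phospho-ERBB4, total ERBB4 and a loading control. Divide each phospho/total ratio by wild type's in that medium. Report total receptor, which deprivation can alter.
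6. Record reproducible increases as activating. Disregard negatives if S303F fails to separate, since the run missed a known activator.
7. Retest remaining negatives in IL3-deprived Ba/F3 cells, because variants often score in only one model.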